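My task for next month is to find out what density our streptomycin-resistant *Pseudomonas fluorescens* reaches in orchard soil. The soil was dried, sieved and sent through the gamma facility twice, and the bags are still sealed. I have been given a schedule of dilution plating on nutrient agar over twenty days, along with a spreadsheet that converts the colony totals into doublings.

The spreadsheet assumes that every colony is ours. Yet *Deinococcus* can survive repeated irradiation in dry soil, and a few cells regrowing after wetting could dominate by day twenty. How commonly that happens is unclear, so I will test these bags.

I will incubate moistened samples, plate periodically and watch the plates for a week or more. Any growth means autoclaving every bottle shortly before inoculation and retesting, starting with 123°C for 20 minutes for 50 g of moist soil per 500 mL bottle.

Above all, I need matched, replicate bottles without inoculum, plated on every date through the last, with a stated detection limit. After adding washed cells to the others, I will plate from day zero to the plateau with and without streptomycin, verifying that control soil gives no resistant colonies.

The spreadsheet should calculate log2(fN/N0), using the confirmed fraction f, total count N and recovered starting count N0, per gram of dry soil. If controls stay empty and the colonies are ours, nutrient agar totals will do.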